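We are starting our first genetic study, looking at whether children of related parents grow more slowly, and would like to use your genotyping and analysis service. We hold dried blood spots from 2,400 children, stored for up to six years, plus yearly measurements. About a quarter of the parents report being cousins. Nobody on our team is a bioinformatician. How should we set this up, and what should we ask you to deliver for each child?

Start with a pilot of 48 to 96 spots, including the oldest and some duplicates, on a genome-wide SNP array with at least 250,000 markers. Six-year-old spots usually work if kept dry.

1. Confirm that consent and ethics approval cover genotyping and unexpected family relationships.
2. Allow two or three 3 mm punches each, mixing storage ages and parental relatedness across plates.
3. Request each child's F_ROH (the genome fraction in homozygous runs over 1.5 Mb, from directly measured markers), call rate, sex check, ancestry components, relatives in the study and raw genotypes. Children of first cousins average about 0.06.
4. Ask for a mixed model testing whether growth rate changes with F_ROH, with scripts and a plain-language report. Marker-by-marker inbreeding scores can be noisier and understate effects, though not always, so request one as a cross-check.
5. Supply dated measurements, birth dates, family IDs, parental heights, education and income, because cousin marriage often tracks social circumstances.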